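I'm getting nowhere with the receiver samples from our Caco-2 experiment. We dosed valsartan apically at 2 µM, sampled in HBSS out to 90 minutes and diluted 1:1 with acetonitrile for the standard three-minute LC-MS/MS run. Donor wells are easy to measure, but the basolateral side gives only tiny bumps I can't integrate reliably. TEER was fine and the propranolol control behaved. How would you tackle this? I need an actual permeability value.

I'd repeat it with 50 µM valsartan and run to 120 minutes. Valsartan crosses Caco-2 poorly, often below 1 × 10⁻⁶ cm/s, so your vials probably contain only around 1 nM. The higher dose should give about 25 times the signal. Keep DMSO at or below 0.5%, check integrity with Lucifer yellow, and include 20 µM wells to see whether transporter saturation affects the result.

Before using more cells, run 0.5 to 100 nM standards in your HBSS and acetonitrile mixture, alongside a set with water replacing the HBSS. If both fade out at a few nM, you need more analyte or better ionization. If only the HBSS set is weak, salts are suppressing the signal, so divert the front to waste and start the gradient at about 10% organic. If both give broad or split peaks, reduce the sample acetonitrile to 25%, which should also let you inject 10 to 20 µL. In positive mode, try m/z 436 to 235 and 291.

If your run uses formic acid, also try 1 mM ammonium fluoride in its place. It can raise the positive ion signal of sartans about tenfold, which might make your existing samples measurable. The gain may differ on your source, so check signal to noise and retention with the HBSS standards. Flush between additives and keep fluoride away from acid, since they form HF.

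Sample at 30, 60, 90 and 120 minutes in triplicate, correcting for the volume you replace. Papp is the linear slope of cumulative receiver amount against time, divided by membrane area and starting donor concentration. Dilute donors into range, inject them last to avoid carryover, and look for mass balance above 80%. An apical pH of 6.5 should increase flux, but it changes the Papp, so use it only if your comparators match.

If you must stay at 2 µM, or want to rescue the existing samples, and the signal is still too weak, concentrate them. Dilute all the remaining 90 minute sample with aqueous formic acid to under 10% acetonitrile, load onto conditioned 30 mg HLB, wash with water and elute with methanol. Dry and reconstitute in 50 µL of 25% acetonitrile, treating standards identically, ideally with deuterated valsartan added first. That single time point can give you a usable Papp, although it ignores any lag.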